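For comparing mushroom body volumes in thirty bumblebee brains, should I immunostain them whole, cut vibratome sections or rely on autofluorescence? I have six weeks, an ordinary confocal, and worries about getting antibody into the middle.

I'd use autofluorescence in cleared whole brains. Calyces, peduncles and lobes can be traced without antibody, which removes the penetration problem and leaves time for segmentation, your real bottleneck. Allow several hours per brain for manual tracing.

Dissect in saline, removing the retinas and surface tracheae, and fix overnight at 4°C in 4% PFA with about 1% glutaraldehyde to boost fluorescence. Wash, dehydrate through 30, 50, 70, 90, 95 and three changes of 100% ethanol for 15 minutes each, then clear in methyl salicylate. Mount between coverslips in a metal washer thick enough to avoid compression. Cloudiness usually means residual water, so go back to fresh absolute ethanol.

Image at 10x with 488 nm excitation, a broad emission window and 3 to 5 micron steps, tiling as needed. A dry objective compresses apparent depth, so multiply z spacing by about 1.54 unless the software already does. If the far side is dim, flip the mount.

Whole-mount anti-synapsin (3C11) is better if you need crisp subdivisions, such as lip versus collar, and it does work in bumblebees. Omit glutaraldehyde, open the sheath, and use 0.5 to 1% Triton, with primary at about 1:50 for five to seven days and secondary for three to five at 4°C. That costs about two weeks per batch. I'd choose vibratome sections only for counting microglomeruli, as distortion and lost sections complicate volumes.

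Pilot three spare brains in week one, and start synapsin on a few others as insurance. Confirm that you can trace the boundaries before committing all thirty to glutaraldehyde. Process and image in weeks two and three, leaving the remainder for tracing in Fiji, napari or Amira. Outlining every third to fifth slice and interpolating saves days.

Mix your groups within each batch, since dehydration shrinks tissue, and trace blind. Record body size and a reference brain volume too, because bumblebee size variation can easily swamp a group difference.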